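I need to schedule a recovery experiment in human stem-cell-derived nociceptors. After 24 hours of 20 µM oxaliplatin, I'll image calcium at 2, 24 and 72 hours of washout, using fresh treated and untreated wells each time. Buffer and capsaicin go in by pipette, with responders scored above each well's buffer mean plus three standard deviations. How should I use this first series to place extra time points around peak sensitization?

Cumulative bleaching isn't a concern, since each well is imaged only once. What bothers me is that my zero comes from a manipulation whose effect could change over time. Whenever a comparator produces some of the outcome, the measured effect shrinks. HIV cell-killing assays have this difficulty: the drug used to rouse the virus can lower the final readout unaided, possibly by desensitizing cells, and may obscure an antibody's effect.

My equivalent is the buffer addition, which can mechanically activate treated neurons at two hours of washout. That would raise early cutoffs and hide capsaicin responders. If mechanical sensitivity later fades, which I don't know, falling cutoffs could create a false late peak, and I'd concentrate on the wrong day.

So I'll fix one cap for the whole series, above pooled untreated buffer noise and below clear capsaicin responses, and hold acquisition settings constant. Each well gets the smaller of that cap and its buffer mean plus three standard deviations. I'll plot buffer responses exceeding the cap as a separate time course, and choose extra time points from both curves.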